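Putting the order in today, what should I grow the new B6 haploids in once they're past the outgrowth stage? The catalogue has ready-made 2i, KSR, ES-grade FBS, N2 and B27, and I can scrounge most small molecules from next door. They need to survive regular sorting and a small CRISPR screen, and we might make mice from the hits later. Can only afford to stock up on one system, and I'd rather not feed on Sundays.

Buy the N2 and B27 and grow them serum-free on feeders with borrowed inhibitors. Prolonged full-strength 2i erodes the imprints you'll need for making mice, and androgenetic lines also lose them in serum, even with a Src inhibitor replacing the MEK inhibitor.

1. Use 1:1 DMEM/F12 and Neurobasal with N2, B27, 2 mM GlutaMAX and 1,000 U/ml LIF. Borrow enough ES-grade FBS to use DMEM with 15% serum for the outgrowth and first one or two passages, since serum-free outgrowths passage poorly, then switch for good.
2. Add 3 µM CHIR99021 and 1.5 µM CGP77675 from blastocyst plating onward.
3. Sort for 1n every four or five passages and just before the screen. Adding 10 µM Y-27632 overnight can help recovery.
4. Split lightly on Friday, give extra medium late on Saturday, and feed early on Monday.

Ready-made 2i would be more convenient for a feeder-free screen with no animal work. I'd skip KSR, as its ascorbate encourages demethylation.

Freeze plenty of early vials before screening, then remake the hits in those cells for mouse work, checking each clone's karyotype and imprints before injection. If the lines are androgenetic, deleting the H19 DMR and IG-DMR is a good fallback for poor birth rates. If they're parthenogenetic, it's unknown whether this medium holds maternal imprints, so check those early and late.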